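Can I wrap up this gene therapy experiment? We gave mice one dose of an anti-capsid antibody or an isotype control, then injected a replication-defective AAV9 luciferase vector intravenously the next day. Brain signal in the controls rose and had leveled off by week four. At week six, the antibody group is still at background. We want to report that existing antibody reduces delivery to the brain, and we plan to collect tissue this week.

A dark brain scan after one antibody dose can hide virus that is still multiplying elsewhere. With a replicating neurotropic virus, that reservoir can rebound two to three weeks after dosing and kill even immunocompetent animals more than two months after infection. Such experiments need months of follow-up for each dosing time. Labs report mixed outcomes, so anyone using those models should check their own.

Your vector, however, is replication-defective. It produces no progeny, so there is no growing reservoir to invade the brain as the antibody wanes. Your controls have also plateaued, which shows that you allowed enough time for expression.

Go ahead and collect the tissue. Measure photon flux in the same head region for every mouse, at the same interval after substrate injection, and compare groups with the animal as the unit. Measure brain vector genomes by qPCR as usual, since background light does not mean zero transduction. Report the reduction along with your detection limit. Holding these mice for months is unnecessary for that claim.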